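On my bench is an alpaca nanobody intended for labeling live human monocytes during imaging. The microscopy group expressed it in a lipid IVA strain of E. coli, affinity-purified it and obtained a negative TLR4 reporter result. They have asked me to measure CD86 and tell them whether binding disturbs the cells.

Polymyxin B resin comes first, because bacterial stimulants invisible to TLR4 could make a harmless label look activating. As a tentative starting point, I'll mix each milligram with 200 µl of washed resin for 8 hours at room temperature, remove the beads and check recovery. Then I'll test concentration-matched treated and untreated nanobody on THP-1 NF-κB reporters given additional TLR4, MD2 and CD14. Cells with little CD14 can underreport this contamination even when synthetic lipopeptides excite them strongly. The labeling dose should read like buffer before I interpret CD86.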